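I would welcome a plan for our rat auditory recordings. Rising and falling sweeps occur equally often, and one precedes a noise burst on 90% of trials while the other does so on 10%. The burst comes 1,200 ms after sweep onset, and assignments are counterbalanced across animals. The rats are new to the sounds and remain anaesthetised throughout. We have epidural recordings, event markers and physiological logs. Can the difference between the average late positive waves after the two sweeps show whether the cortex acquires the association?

The difference between averages suits this experiment. The reason to hesitate would be an awake subject responding quickly to targets. There, a cue P300 can be enhanced mainly on trials when the subject uses the cue to get ready, and you would need both a comparison at matched response times and a fast versus slow comparison within one cue. Your rats are anaesthetised and have no response to get ready for, so proceed normally.

1. Fix the electrodes and measurement window before looking at the difference. End the window before the burst, and choose latencies appropriate for anaesthetised rats.

2. Cut epochs around each sweep, subtract the prestimulus baseline, and apply identical artefact criteria to both conditions. Keep trials whether or not a burst followed, since your measurement precedes it.

3. Divide each recording into early and late phases. Use the logs to confirm that anaesthetic depth was reasonably stable, because it affects evoked potentials.

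4. For every rat and phase, calculate D = mean amplitude after the 90% sweep − mean amplitude after the 10% sweep.

5. Calculate late D − early D for each rat, and report the mean with a confidence interval, treating animals as the independent units. Give this result the most weight, because an acquired difference should develop with exposure.

6. If you want to explore other times or electrodes, use a cluster-based permutation test.

A reliable change supports cortical sensitivity to the learned relationship, without implying awareness. An absent change would say little about what awake rats can learn.

Evidence about the meaning of these cue waves is mixed across laboratories, so verify the interpretation in your preparation. Plot the two assignment groups separately and see whether the effect follows the predictive sweep in both.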